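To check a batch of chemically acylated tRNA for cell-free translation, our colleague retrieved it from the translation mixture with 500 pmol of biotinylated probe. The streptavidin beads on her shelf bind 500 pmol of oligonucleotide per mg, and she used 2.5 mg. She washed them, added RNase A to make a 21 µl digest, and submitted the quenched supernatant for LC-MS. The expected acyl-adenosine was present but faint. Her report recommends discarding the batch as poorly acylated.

The batch should be kept until the assay has been repeated. A faint peak can reflect poor release of product, and her small digest was packed with beads. Capacity beyond what the probe needs adds little capture, while doubling a sufficient pellet can cut signal by a factor of two to three.

The starting mass is 1.25 times the probe amount divided by the rated capacity, which gives 1.25 mg, half what she used. Because these beads bind so little, even that is bulky. She should also try 200 pmol of probe, which needs only 0.5 mg. Shrinking the pellet that far without reducing the probe would leave probe uncaptured. If she still needs more signal, she should put in more of the RNA sample.

Support for this effect is limited, and her beads may behave differently. Triplicate captures from one mixture, at half, all, and double the calculated mass, will identify the smallest pellet with nearly full signal. She can then judge the batch against a trusted one, using equal beads and RNA.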